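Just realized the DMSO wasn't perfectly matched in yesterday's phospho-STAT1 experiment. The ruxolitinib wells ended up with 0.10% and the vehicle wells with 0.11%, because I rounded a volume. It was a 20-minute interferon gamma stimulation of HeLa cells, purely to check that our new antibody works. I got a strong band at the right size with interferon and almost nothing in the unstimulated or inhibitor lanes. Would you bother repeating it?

No, I wouldn't repeat it. The difference between 0.10% and 0.11% DMSO is negligible for HeLa cells in this experiment and can't plausibly explain losing the band. The vehicle wells also had slightly more DMSO and still responded strongly, so solvent suppression isn't the explanation.

You wanted to know whether the antibody detects phospho-STAT1, and you have a band of the right size that appears with interferon gamma and disappears with JAK1/2 inhibition. That is convincing evidence that it works for western blotting under your conditions.

Write the actual DMSO percentages in your notebook, along with the antibody lot, dilution, blocking buffer and exposure time. If you have lysate left, freeze small aliquots of the stimulated and unstimulated samples at −80°C as controls for future blots. Then go ahead with the real experiment, including total STAT1 when you want to quantify changes in phosphorylation.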